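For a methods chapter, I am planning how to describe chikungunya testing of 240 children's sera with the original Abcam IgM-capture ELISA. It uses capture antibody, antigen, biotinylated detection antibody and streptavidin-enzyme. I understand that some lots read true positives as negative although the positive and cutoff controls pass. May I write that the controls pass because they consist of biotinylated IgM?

You may give that as the probable cause, but not as a fact. Following the signal shows where the certainty ends.

A child's well turns colored only when five links hold: capture antibody, specific IgM, antigen, detection antibody and streptavidin-enzyme. Weak detection antibody breaks the fourth link, so a positive serum reads negative.

This kit's controls give signal without the third or fourth link. They therefore stay in range in a faulty lot. Biotinylated IgM would explain this neatly by joining the first link to the fifth, but showing that a control skips two reagents does not identify what is in the vial.

The same reasoning gives you a procedure.

First, a control can reveal failure only in a reagent it needs. Run the kit controls and a confirmed weak positive under three conditions: the full assay, no antigen, and no detection antibody. Signal that persists in a control while disappearing from the serum marks an unmonitored step.

Second, and most important, something on each plate must need all five links. Use an independently confirmed chikungunya IgM serum, with a low but dependable positive as a reasonable opening choice. Unless it reads positive, withhold the children's negatives and repeat them with another lot or assay.

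Third, a chain that works for one serum can still fail for most. Before adopting a lot, test known positives from weak to strong. Eight to ten sera, including a negative, make a practical screen, although measuring sensitivity requires more.

Fourth, replacing a faulty link should bring the signal back, so exchanging reagents individually with a working lot is one way to find it.

Count negatives only from screened lots, on plates where both kinds of control pass, and write: "The kit controls, which are probably biotinylated IgM, give signal without antigen or detection antibody and cannot reveal failure of either reagent."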